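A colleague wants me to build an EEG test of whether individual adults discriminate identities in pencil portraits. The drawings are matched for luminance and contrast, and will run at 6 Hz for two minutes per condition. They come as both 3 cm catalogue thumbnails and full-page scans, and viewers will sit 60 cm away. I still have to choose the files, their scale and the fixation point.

Most people would worry that darker drawings could create a spurious oddball response, but these are already matched. I am more interested in how narrow the informative marks become when a picture is reduced. A viewer allowed only an instant may be unable to use them, although they are plain on leisurely inspection.

Here those marks are the pencil strokes that carry likeness, and the thumbnails would put each face under 3°. I could end up reporting that drawings convey little identity when larger versions would work.

With standard face images, 3° weakens the response until only about one adult in seven is significant at all of five fixation positions, and detection levels out near 6.7°. I suspect that drawings suffer too, though their plateau could lie elsewhere.

I will use the scans, scale the faces to at least 7 cm, or 6.7°, and provisionally place fixation just below the nasion. In a pilot I will also show them at 8.5° and 12°, with 6.7° photographs as a reference. If detection for drawings keeps rising beyond 6.7°, I will take the larger size that performs best; otherwise I will stay at 7 cm.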